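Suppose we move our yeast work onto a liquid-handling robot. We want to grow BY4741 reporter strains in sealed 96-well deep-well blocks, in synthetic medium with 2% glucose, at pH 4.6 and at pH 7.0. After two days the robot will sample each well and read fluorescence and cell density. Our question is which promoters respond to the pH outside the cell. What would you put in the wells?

Most of you would take ordinary ammonium sulfate medium and adjust it. But yeast pulls that medium down to about pH 3.5 in two days, so your two conditions would converge. Could you just add plenty of buffer? At pH 7, even 35 mM citrate-phosphate gives a long lag, and you would be comparing cultures at different stages of growth. Unbuffered urea-only medium gives a long lag too. Tris won't rescue you, since even at 100 mM it can let the pH slide from 7 to nearly 5.

What you want is two nitrogen sources and a little buffer. Together, ammonium and urea hold pH better than either does alone at the same buffer strength, probably because using urea offsets the acid released by using ammonium.

First, weigh out, per liter, 2.5 grams of ammonium sulfate and 2.5 grams of urea. That is the step to remember. Add 20 grams of glucose, your drop-out supplement and 1.7 grams of yeast nitrogen base, the kind without amino acids or ammonium sulfate.

Second, add one-tenth-strength citrate-phosphate from one-molar stocks. For pH 4.6, use 9.4 milliliters of disodium phosphate and 5.3 of citric acid per liter. For pH 7.0, use 16.5 and 1.8.

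Third, trim the pH with either stock and filter-sterilize. Keep it out of the autoclave, because heat breaks urea down.

Fourth, think about your vessel. This medium is known to give normal growth in microplates and to hold pH in shake flasks, where it falls a tenth or two at acidic targets and up to half a unit near neutrality. Sealed deep wells need their own check. Run one block with both media beside ordinary medium, compare lag, growth rate and reporter signal, and measure supernatant pH at 0, 24 and 48 hours.

So start with that one block, commit the full screen once it shows normal growth and acceptable drift, and record the pH whenever you harvest.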